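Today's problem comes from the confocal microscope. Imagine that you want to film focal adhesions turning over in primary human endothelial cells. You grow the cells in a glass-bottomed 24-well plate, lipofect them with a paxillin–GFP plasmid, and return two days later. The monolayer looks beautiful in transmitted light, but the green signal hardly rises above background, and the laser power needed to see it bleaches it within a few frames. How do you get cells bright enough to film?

The quick diagnosis, that too little plasmid got in, overlooks what happens after it arrives. Cytosolic DNA can activate cGAS–STING and the kinases TBK1 and IKKε, and the resulting interferon response probably holds your reporter down. Extra DNA helps unreliably, and leaving complexes on overnight can kill these cells. So we block the kinases for one day with MRT67307, which gives roughly four to five times more protein.

You can stay in fully supplemented medium throughout. Seed about 40,000 cells per well, aiming for 80–90% confluence tomorrow. Allow just 2.5 µg of DNA per million cells, which is 100 ng per well. Mix it with 0.2 µL P3000 in 50 µL Opti-MEM, combine that with 0.75 µL Lipofectamine 3000 in another 50 µL, and wait ten minutes. Bring the well to 5 µM MRT67307, and add the complexes straight away.

Four hours later, or earlier if the cells look stressed, rinse them. Now comes the step to underline: **the fresh medium must also contain 5 µM MRT67307.** Neither pretreatment nor those first four hours will do the job alone. At about 24 hours, wash and feed without inhibitor, since further treatment buys nothing. Film at about 48 hours. Expression lasts through that drug-free day.

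With an unfamiliar donor, first try zero to 5 µM inhibitor at both 100 and 200 ng DNA, and keep the lowest doses that give healthy, usable cells. The gain I quoted rests mainly on bulk blots, so it doesn't tell you how many cells will glow. Count them, and blot against an inhibitor-free transfection. Give empty-vector wells the same DNA dose and drug, and check that paxillin sits in adhesions and responds normally to a familiar stimulus. Finally, if your movies concern inflammation, autophagy or metabolism, verify that signaling has recovered or choose another method.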